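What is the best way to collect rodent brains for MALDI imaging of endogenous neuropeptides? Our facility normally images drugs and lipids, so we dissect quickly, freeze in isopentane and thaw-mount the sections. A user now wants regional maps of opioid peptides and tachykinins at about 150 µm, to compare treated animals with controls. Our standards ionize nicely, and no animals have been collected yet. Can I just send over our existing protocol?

Make one important change: heat-stabilize the fresh brain before freezing it. Cold puts peptidases on hold, whereas heat stops them for good. With your current protocol they keep cutting until the tissue is frozen, and probably again during mounting and preparation, so even a one-minute dissection won't protect labile peptides.

With heating, you can expect many intact peptides to be around two to six times stronger, and nociceptin may go from invisible to detectable. The maps also become more trustworthy, because degradation empties some regions more than others.

1. Get a conductive heat stabilizer up to 95 °C before you decapitate the animal.
2. Take out the brain and lay it in the holder intact, without freezing it.
3. Evacuate the holder for close thermal contact, and choose the fresh-tissue program that preserves structure.
4. Start the heat no later than one minute after decapitation, and match that interval across animals.
5. Allow the full time the instrument sets for that thickness, so the heat reaches the middle.
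6. Freeze the brain and hold it at −80 °C until sectioning.
7. Image the sections and apply root-mean-square normalization.

The tissue will be a little flatter and drier, with some small cavities. That is fine at 150 µm, but inspect test sections before attempting much finer imaging or delicate histology.

The expected gains rest on limited rat data, vary by peptide and region, and may differ against very cold freezing. Run your own pilot with both preparations. For each region, calculate fragment intensity divided by parent intensity, such as dynorphin A(2–8) over dynorphin A(1–8). Successful stabilization pushes parents up and fragments down. If both go up together, you may only have gained sensitivity.

If you can't get a stabilizer, frozen brains will still show abundant peptides. Report the fragment ratios alongside the maps, and never take a blank region as proof that a peptide was absent.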